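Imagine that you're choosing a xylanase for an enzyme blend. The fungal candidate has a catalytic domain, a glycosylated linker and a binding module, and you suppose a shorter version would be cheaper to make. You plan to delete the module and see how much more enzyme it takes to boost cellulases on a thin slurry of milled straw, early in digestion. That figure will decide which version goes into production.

But which shorter version? Leave the linker on, and you can need about four times as much as with the domain alone. If the favoured explanation holds, you're paying for enzyme stranded on the wrong parts of the straw. Labs don't all agree on this penalty, so check yours. Make both truncations, titrate them beside the intact enzyme on your straw, and divide each one's molar dose by the intact dose giving equal glucose. Expect the intact enzyme to win per mole, and price all three before you choose.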